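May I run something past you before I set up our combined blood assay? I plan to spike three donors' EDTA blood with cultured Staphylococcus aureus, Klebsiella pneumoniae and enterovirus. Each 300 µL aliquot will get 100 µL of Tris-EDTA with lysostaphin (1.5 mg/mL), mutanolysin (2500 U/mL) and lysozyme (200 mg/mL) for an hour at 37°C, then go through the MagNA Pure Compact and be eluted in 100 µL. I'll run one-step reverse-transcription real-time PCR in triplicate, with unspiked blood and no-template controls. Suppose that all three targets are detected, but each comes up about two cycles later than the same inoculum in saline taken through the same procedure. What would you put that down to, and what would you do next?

Two cycles means roughly fourfold less signal, and I notice that it is the same for a Gram-positive bacterium, a Gram-negative bacterium and an RNA virus. Poor wall digestion would not delay the virus, and the enzymes and incubation are also present in the saline arm. That points me towards something blood does to a shared step.

If I blamed the matrix and turned out to be wrong, what would the controls have missed? I would look at the hour at 37°C. Blood RNases remain active in EDTA and could destroy RNA released from the bacteria, which one-step RT-PCR may count alongside their DNA. They could also remove free RNA in the viral stock. Neither negative control would show this. But intact enterovirus protects its genome, and the bacterial DNA should survive, so about three quarters of each quite different signal would have to be vulnerable. That coincidence makes it a less likely main cause.

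The simpler possibilities are poorer extraction and inhibition. Your aliquot brings abundant protein and roughly 10 µg of human DNA to the beads, which could readily reduce recovery a few fold. Residual haem or host nucleic acid could also slow the reactions, although bead washing usually removes most haem and inhibition often varies between assays.

I would put the delay down to a general blood matrix effect, most probably lower recovery, with inhibition possibly contributing. Next I would add equal amounts of purified target RNA and DNA to unspiked blood and saline eluates, and also run your positive eluates neat and diluted fivefold. If the added targets lag in blood eluate and dilution narrows the gap, use less eluate or clean it further. If they match and the gap persists, extraction is the likely loss, so try less blood or a proteinase K step. Then set detection limits in blood, with an internal process control.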